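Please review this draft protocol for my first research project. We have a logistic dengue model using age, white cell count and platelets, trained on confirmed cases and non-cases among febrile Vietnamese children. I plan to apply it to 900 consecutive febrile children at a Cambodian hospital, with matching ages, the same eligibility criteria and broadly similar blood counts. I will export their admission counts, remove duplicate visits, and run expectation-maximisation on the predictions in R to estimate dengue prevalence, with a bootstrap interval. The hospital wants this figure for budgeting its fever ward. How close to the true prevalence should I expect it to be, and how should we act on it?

I need to work out what expectation-maximisation assumes here. It corrects for a change in prevalence, provided that age and blood counts are distributed the same way within dengue cases, and within non-cases, in both countries.

Sampling does not worry me much, since 900 consecutive children with duplicates removed should give an interval of a few percentage points if the model discriminates well. Matching ages and eligibility removes obvious selection differences, and I would expect dengue itself to affect counts similarly.

The non-cases trouble me more. They are a mixture of whatever else causes fever locally. Typhoid, scrub typhus, malaria and other viral infections can lower platelets or white cells, and their shares vary between hospitals and seasons. If they are commoner at this hospital, the algorithm will explain their counts as extra dengue. Broadly similar overall counts cannot reassure me, because less dengue with more mimics can produce much the same distribution.

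I can gauge the size with a simplified, hypothetical threshold version. With 80% sensitivity and 20% false positives, a true prevalence of 10% flags 26% of children. If local illnesses raise false positives to 30%, then 35% are flagged, and correcting with the original rates gives 25% prevalence. The full algorithm uses more information but shares this weakness. Its bootstrap interval would sit neatly around the wrong answer, because resampling preserves the bias.

I do not know how different the two hospitals' fevers are, but a shift of that size is plausible, and nothing in the export would reliably reveal it. The estimate could therefore be off by ten percentage points or more, in either direction, and I would not budget from it alone. I would test a random sample of about 250 eligible children across the seasons, using PCR or NS1 plus IgM, on stored sera or prospectively. At 20% prevalence that gives roughly five points either way. I would base the budget on that figure and make validation of the model the research project.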